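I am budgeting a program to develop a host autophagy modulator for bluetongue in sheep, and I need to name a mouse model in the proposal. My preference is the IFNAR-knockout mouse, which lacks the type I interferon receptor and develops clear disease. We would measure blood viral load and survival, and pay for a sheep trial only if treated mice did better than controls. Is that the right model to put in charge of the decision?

Survival data in these mice come from removing an antiviral pathway so that the virus can cause disease, and your sheep will still have that pathway. A host-directed drug can behave differently across such a gap. Trifluoperazine suppresses dengue in wild-type mouse macrophages, but not in those of interferon-receptor-deficient AG129 mice, and it does not prolong those animals' survival. Whether your modulator is similarly affected is worth finding out before mice can veto it.

Budget first for marrow-derived macrophages from the knockout and a wild-type strain. Infect each with bluetongue virus, treat with modulator or vehicle, and assay viral RNA and infectious titer. Verify that the virus multiplies and the cells remain healthy, then calculate inhibition separately within each strain.

Write two branches into the proposal. If knockout cells respond, adopt that mouse, and take a failure seriously provided exposure is adequate. If inhibition is confined to wild-type cells, leave efficacy undecided and base the next funding decision on interferon-competent primary sheep cells instead.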